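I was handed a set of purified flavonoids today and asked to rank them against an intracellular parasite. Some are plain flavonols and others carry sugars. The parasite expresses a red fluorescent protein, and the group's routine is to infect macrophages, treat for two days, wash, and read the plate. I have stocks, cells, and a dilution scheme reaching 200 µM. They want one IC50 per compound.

I should count stained parasites for every flavonol aglycone, which means seeding chamber slides on the same day as the plates. Although these compounds glow mostly green, at tens of micromolar they can leave red background that survives washes and blanks. An active compound could land at the bottom of my ranking simply because it shines.

After Diff-Quik staining, I'll score 200–500 macrophages per culture under oil. My index is percent infected × mean parasites per infected macrophage, and I'll fit a nonlinear curve to 100 × (1 − treated index/vehicle index).

Can the plate serve for anything? Compounds with a sugar on the 3-hydroxyl may be clean, but that explanation is only a hypothesis. I'll test each concentration on uninfected macrophages, wash, and read. A dose is out if its background exceeds vehicle scatter or the infected signal climbs with dose. A fluorescence IC50 needs clean doses on both sides of 50% inhibition.

A reference drug should agree across both readouts, though that only checks the reporter. I also need two-day macrophage CC50s, so I can report CC50/IC50 and spot host damage.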